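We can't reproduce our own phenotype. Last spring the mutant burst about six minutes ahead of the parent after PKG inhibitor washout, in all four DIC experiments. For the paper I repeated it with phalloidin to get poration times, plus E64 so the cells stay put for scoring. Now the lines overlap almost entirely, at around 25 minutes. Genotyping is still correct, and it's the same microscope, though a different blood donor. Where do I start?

Start with the E64. It blocks red cell membrane rupture, and although vacuole rupture and poration still happen, they can take roughly twice as long from washout and be more scattered. That could put both lines at 25 minutes and hide your mutant's lead. The delay may not occur in every setup, so check it in yours. Alternatively, your mutant may be faster only at the final step, which E64 removes.

The quickest check is to rescore the spring movies for vacuole rupture, when the merozoites become distinct and spread out. If it coincides between lines and the mutant bursts sooner afterwards, the difference is in the last step. If it was already six minutes early, and both lines now reach it later, suspect an E64 delay.

Next, split one preparation of each line into DIC alone, phalloidin with fluorescence, and phalloidin with fluorescence plus E64. Use the same blood, alternate the running order, and score vacuole rupture throughout. If the gap disappears only with E64, leave it out and take poration and burst times from the same cells. Poration usually precedes the burst by just seconds, so image every 2 to 5 seconds, taking the burst as an upper bound if you miss it. Use a thin poly-L-lysine coating if cells drift. If the gap disappears with fluorescence, suspect light damage and reduce the exposure.

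If DIC alone also shows no difference, look at staging and washout, particularly if the parent is slower than it was in spring. Match schizont age, inhibitor concentration and hold time, use identical warm washes, start the clock at the first wash, and confirm 37°C in the chamber. After that, thaw early stocks of both lines, since months in culture can select for compensation without changing your genotyping result. I would test the donor last, by growing both lines in two bloods for a cycle.

For the paper, score blind and compare medians across independent experiments, counting cells already burst in the first frame as at or before that time. Take timings without E64 and keep the E64 data as a separate arm. They show that both lines porate, but overlap under E64 does not establish normal poration timing or place the phenotype at final membrane rupture.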